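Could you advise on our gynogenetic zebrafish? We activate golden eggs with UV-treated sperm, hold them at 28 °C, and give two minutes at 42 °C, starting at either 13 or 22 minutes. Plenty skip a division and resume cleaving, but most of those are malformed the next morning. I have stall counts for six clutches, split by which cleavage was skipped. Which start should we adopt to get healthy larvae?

An embryo's health depends on the stage it was heated at, which neither stall counts nor the skipped cleavage reveals. Heat is best tolerated in a roughly two-minute gap between pronuclear fusion and first prophase, about 18 minutes after fertilization at 28 °C. Your starts fall on either side, so adopt 18 provisionally. The evidence is limited and local timing varies, so shock siblings at 13, 16, 18, 20 and 22 minutes across several clutches. Keep both stall types, and compare day-one morphology and swim bladder inflation, per selected embryo and per egg treated.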